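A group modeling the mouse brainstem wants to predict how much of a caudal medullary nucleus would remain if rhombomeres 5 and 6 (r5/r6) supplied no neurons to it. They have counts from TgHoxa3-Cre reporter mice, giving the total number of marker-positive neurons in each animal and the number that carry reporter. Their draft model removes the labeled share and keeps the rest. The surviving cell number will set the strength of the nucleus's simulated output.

These counts arise because a neuron inherits label when its ancestor expressed Cre. Let a, b and c be the fractions of the nucleus born in r5, rostral r6 and caudal r6. Assume efficient recombination, no r3 contribution and no late Cre expression.

Egr2-Cre then labels a fraction E = a. TgHoxa3-Cre stops short of caudal r6 and labels H = a + b. MafB-Cre spans both segments and labels M = a + b + c. It follows that b = H − E and c = M − H.

Of N neurons, N(1 − M) would remain, barring compensation. The draft uses N(1 − H), which is too large by Nc. That error could be the entire nucleus.

Obtain E, H and M by crossing each driver to the same reporter and dividing double-positive cells by marker-positive cells in each animal. Because c is inferred by subtraction and domain edges can vary, check coverage behind the Egr2-Cre r5 stripe at E11.5. Check also for late MafB-Cre activity, which inflates M. Then enter N(1 − M) in the model.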